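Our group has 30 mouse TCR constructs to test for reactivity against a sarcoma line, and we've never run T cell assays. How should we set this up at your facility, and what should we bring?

I don't have a facility, but I'd ask your flow or immunology core for an overnight coculture screen, reading CD69 and CD137 by flow and interferon gamma by ELISA. Pilot the controls and two constructs first, then run batches of ten.

Activate mouse splenic T cells with anti-CD3/CD28 and IL-2, transduce with ecotropic retrovirus at 24 hours, and test around day seven, after a night without IL-2. Use CD8 cells for class I receptors. Plate 100,000 T cells with 50,000 tumor cells in triplicate 96-well cultures. Include T cells alone, an irrelevant TCR, an unrelated MHC-matched tumor, and anti-CD3 wells. OT-I with peptide-pulsed targets checks the whole workflow if your sarcoma is H-2b.

Bring sequence-verified, endotoxin-free plasmids with a fluorescent marker, mycoplasma-tested tumor cells, their strain of origin, and any known antigens. Ask beforehand about biosafety approval and who supplies mice and packaging cells.

Sarcomas often express little MHC, so treat yours with 10 ng/mL interferon gamma for 24 to 48 hours, confirm by staining, and wash well before the assay.

Allow about two months, including confirming hits in a killing assay. If primary cells prove difficult, a TCR-negative reporter hybridoma expressing CD8 is easier, though it can miss weak receptors.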